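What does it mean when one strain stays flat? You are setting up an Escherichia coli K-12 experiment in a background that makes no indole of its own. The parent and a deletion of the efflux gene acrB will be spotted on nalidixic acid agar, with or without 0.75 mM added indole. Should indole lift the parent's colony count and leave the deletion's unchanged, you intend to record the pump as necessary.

A mutant can lack protection at one indole concentration and have it at another. Pseudomonas aeruginosa efflux mutants do this on ampicillin agar, where they are protected by less indole than their parent. Whether E. coli on nalidixic acid follows suit is undecided, and if it does, your one dose could miss a real response.

Search on both sides of it.

1. Find drug doses that leave similarly small, countable populations of each strain without indole.
2. Spot dilution series at 0, 0.25, 0.75, 1 and 2 mM indole, with and without drug, keeping each level in its own container. Shift downward if indole alone impairs growth.
3. At 24 hours, express each drug count as a fraction of its drug-free counterpart. Empty spots give detection limits.
4. Look for a repeatable increase over the zero-indole fraction, first in the parent and then in the deletion.

One protective level shows that the pump is not strictly necessary. If there is none, add 0.05, 0.1 and 0.5 mM. Record a requirement for that range only if protection is still missing and reintroducing acrB restores it.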